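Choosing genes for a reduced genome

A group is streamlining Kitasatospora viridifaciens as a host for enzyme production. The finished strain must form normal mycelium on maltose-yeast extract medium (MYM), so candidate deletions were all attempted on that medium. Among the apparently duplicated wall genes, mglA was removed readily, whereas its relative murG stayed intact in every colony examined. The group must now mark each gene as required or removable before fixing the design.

The usual approach is to mark any gene that resists deletion on the intended growth medium as required. Its flaw is that failure to recover a mutant does not show that the mutant cannot grow there. With mglA present, an established murG deletion strain grows and sporulates normally on MYM.

Before classifying murG, repeat its deletion in the mglA-positive parent on L-phase medium (LPMA), containing 20% sucrose. Select at 30°C, allow one to two weeks, and remain on LPMA until restreaking has produced marker-resistant, backbone-sensitive colonies. Confirm by sensitive PCR that no chromosome retains murG. Then move independent mutants promptly to MYM and compare them with the parent after seven days. These are the plates on which to base the classification.

The design should treat either gene as individually removable but retain at least one. Keeping murG is safer, since its loss increases sensitivity to penicillin and ampicillin. The evidence for this recovery effect is qualitative and limited to murG, so check other stubborn wall genes by selecting on both media.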